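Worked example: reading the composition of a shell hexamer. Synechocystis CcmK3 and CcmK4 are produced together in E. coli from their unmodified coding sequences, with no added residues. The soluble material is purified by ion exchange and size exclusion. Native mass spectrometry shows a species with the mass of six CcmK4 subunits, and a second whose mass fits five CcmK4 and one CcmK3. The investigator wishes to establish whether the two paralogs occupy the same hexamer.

Proceed directly to tandem mass spectrometry. Isolate the ions of the candidate mixed hexamer, raise the collision energy until monomers are released, and compare their masses with those calculated for each protein. Choose a charge state well separated from the CcmK4 homo-hexamer. Release of both CcmK3 and CcmK4 from the isolated species shows that they belonged to one complex. This is firmer evidence than a stained gel, on which the similarly sized monomers may run together.

Affinity pull-downs of this pair need extra preparation, because a C-terminal tag on CcmK4 is associated with apparent proteolysis, and tagging both subunits at the same end weakens detection. In those experiments, N-terminal His on CcmK4 is paired with C-terminal FLAG on CcmK3. Here both proteins have their natural termini, and neither purification nor detection relies on a tag. There are no tag positions to optimize, so the spectrum can be interpreted in the ordinary way.

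Report the composition as that of hexamers formed in E. coli. Their presence in carboxysome shells is a separate question.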